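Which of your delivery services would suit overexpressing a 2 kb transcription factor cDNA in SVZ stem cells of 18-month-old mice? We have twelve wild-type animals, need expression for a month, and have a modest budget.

Stereotaxic lentiviral injection is the best fit. Lentivirus infects quiescent as well as dividing cells, easily carries your cDNA plus a reporter, and integrates, so expression should last the month. One small concentrated preparation each of test and control virus should cover all twelve animals.

I would set it up this way:

1. Use an EF1α promoter driving your cDNA and GFP linked by a 2A peptide, with a stock GFP vector as the control to save money. Confirm expression and nuclear localization in cultured cells first.
2. Aim for around 10⁹ transducing units per mL, frozen in single-use aliquots, and confirm that your animal and biosafety approvals cover the insert.
3. Practice targeting with dye in spare cadavers. Start around 0.7 mm anterior and 1.2 mm lateral to bregma, and 2.3 mm below the dura, allowing for enlarged ventricles in old mice.
4. Inject 0.5 to 1 µL at 0.1 to 0.2 µL per minute, waiting five minutes before withdrawal to limit reflux.
5. Check two aged mice at one to two weeks. If labeling is good, give the other ten test virus on one side and control on the other, provided the pilot shows no crossover. Pairing makes the most of a small cohort.
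6. At one month, stain for GFP, your factor, GFAP, SOX2, Ki67 and DCX, with S100β to help exclude ependymal cells and mature astrocytes. Keep the olfactory bulbs to count labeled progeny.

The main limitation is that neighboring cells will also be transduced. A GFAP promoter narrows expression, but includes astrocytes and switches off in neuronal progeny.

Electroporation is cheaper, but at least in young adults it mostly labels the ependymal layer and essentially misses sphere-forming stem cells, even with a GFAP promoter. It would also need a transposon for lasting expression. Retrovirus is better for dividing progenitors, and AAV for nondividing niche cells, since it dilutes with division.

Old mice recover slowly, so provide warmth, fluids, analgesia and softened food, and allow for one or two losses.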